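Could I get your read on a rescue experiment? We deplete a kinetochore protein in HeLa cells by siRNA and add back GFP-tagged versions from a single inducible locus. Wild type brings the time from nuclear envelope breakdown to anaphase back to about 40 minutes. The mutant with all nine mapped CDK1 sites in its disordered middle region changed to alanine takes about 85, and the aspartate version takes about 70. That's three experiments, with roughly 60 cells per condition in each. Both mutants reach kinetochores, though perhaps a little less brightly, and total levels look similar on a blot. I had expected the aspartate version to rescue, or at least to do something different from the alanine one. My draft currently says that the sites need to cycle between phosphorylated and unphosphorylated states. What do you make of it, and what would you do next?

I'd drop the cycling claim for now, because both mutants could simply be partial losses of function. There are three likelier explanations:

- Aspartate is a poor mimic. It carries less charge than phosphate and usually fails at docking sites, such as those for the Plk1 Polo-box. Compare candidate partner binding in mitotic pulldowns, with and without phosphatase.
- Nine substitutions damage the region regardless of phosphorylation. Partners often grip residues flanking a motif's core, so either replacement could weaken binding, and small losses can add up. Compare binding of unphosphorylated wild type and mutant fragments. Changing the following prolines instead is informative if it rescues despite lost phosphorylation, but can disrupt the same contacts.
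- Too little mutant reaches kinetochores, which a blot won't reveal. Titrate wild type induction down to match.

Start with your existing movies, plotting each cell's timing against kinetochore GFP. If the mutants fall on the wild type curve, abundance could explain the delay. Score alignment and metaphase duration separately, since the mutants may be slow for different reasons, and compare 70 with 85 minutes using the three experiment medians.

Next, run siRNA alone alongside to see how much each mutant rescues, and mutate the sites in three clusters, giving priority to conserved ones. Keep any sites in or beside binding motifs out of those clusters, and test them singly and together. Arguing for cycling would need evidence that phosphorylation turns over and that blocking its removal matters.

For now, I'd write: "Neither mutant fully restored mitotic timing, indicating that these residues contribute to timely anaphase onset."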